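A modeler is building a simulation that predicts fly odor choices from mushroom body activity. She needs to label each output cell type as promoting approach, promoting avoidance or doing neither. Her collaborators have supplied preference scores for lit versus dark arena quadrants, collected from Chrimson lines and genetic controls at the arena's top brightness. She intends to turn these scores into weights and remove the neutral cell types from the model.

At dose d, controls score C(d), their response to light itself. Experimental flies score T(d) = C(d) + E(d), so activation contributes E(d) = T(d) − C(d).

Because opsins, membranes and feedback circuits are nonlinear, E can vanish or change sign as d rises. Even a precise E(maximum) therefore cannot determine E(dim), and the model could lose real contributors or inherit reversed weights.

Before assigning weights, measure both T and C at 1, 5, 20 and 100 percent. Estimate each difference with a confidence interval, replicate any effects, and label valence as dose-dependent wherever the sign reliably changes.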